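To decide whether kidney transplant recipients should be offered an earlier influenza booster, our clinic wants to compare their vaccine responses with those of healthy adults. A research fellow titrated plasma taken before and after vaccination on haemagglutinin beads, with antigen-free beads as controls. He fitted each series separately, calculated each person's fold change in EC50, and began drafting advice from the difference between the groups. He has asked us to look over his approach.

Base the advice on a readout that retains curve height, unless unscaled overlays show a common plateau. Vaccination could lift someone's whole curve tenfold without moving its midpoint, and the EC50 ratio would label that person a nonresponder. Such errors could hide or create a gap between the groups. Where plateaus vary widely, subtract the control beads, integrate each curve over identical log-dilution limits, and compare the groups on their changes in area. Check these scores against an independent quantitative assay, and do not read their ratios as fold changes in concentration.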